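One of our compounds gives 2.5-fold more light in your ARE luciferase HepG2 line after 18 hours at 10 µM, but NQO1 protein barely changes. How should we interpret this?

I'd treat it as unconfirmed NRF2 activation. A leading suspect is luciferase stabilization: many firefly inhibitors protect the enzyme from degradation, then get outcompeted by detection substrate, giving more light. Alternatively, activation is real but modest, since NQO1 protein is abundant and long-lived in HepG2 and can change little by 18 hours.

The quickest test is qPCR for HMOX1, GCLM and NQO1 at 6 and 18 hours, using 1 to 30 µM compound, with 5 µM sulforaphane as a positive control and viability measured alongside. Also test cells expressing constitutive firefly luciferase.

If that control brightens and the transcripts stay flat, it's a reporter artifact. If the transcripts rise, confirm dependence with NRF2 siRNA and repeat the NQO1 blot at 48 hours.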